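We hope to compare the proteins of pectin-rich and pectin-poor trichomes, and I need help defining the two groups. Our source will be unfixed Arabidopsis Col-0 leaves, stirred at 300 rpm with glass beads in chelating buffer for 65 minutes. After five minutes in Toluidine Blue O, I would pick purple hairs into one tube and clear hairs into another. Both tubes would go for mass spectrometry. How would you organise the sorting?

Sorting at five minutes would fill your "pectin-poor" tube with hairs that contain pectin. Most stirred Col-0 trichomes are clear or faint at that point, but they are pink-purple after an hour. Any protein difference would then be attributed to a pectin difference that you hadn't demonstrated.

Stain for at least an hour before deciding whether you have two groups. Mix 20 µL of suspension with 20 µL of 0.02% (w/v) aqueous dye, and incubate at room temperature away from light. Release and stain every replicate identically, and inspect them under brightfield.

Expect the large clear group to disappear. It remains uncertain whether an hour colours every hair, so a few stragglers don't establish a pectin-poor class. If a preparation stays mostly pale, try 120 minutes and stain another portion with Ruthenium Red, which also detects pectin. Check both dyes on vortexed Col-0, and measure pectin chemically if only that control stains.

If the hairs are broadly pink-purple after the hour, drop the two-group comparison and submit them as one population.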